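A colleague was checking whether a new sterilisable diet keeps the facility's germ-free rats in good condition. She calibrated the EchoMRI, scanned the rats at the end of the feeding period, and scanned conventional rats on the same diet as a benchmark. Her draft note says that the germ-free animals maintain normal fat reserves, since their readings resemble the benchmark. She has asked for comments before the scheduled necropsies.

The conclusion is premature. Germ-free rodents have very large caeca, whose contents can register erratically as fat, so thin rats might pass this check. She should base her verdict on brown, inguinal and visceral fat pads, weighed by a blinded dissector after someone else has taken out the caecum. Caecum-free body weights would leave the false fat in place, and repeat scans of opened carcasses can bias the benchmark upwards. My concern is extrapolated from mice, so she should also graph scan values against pad totals and look for a germ-free excess.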